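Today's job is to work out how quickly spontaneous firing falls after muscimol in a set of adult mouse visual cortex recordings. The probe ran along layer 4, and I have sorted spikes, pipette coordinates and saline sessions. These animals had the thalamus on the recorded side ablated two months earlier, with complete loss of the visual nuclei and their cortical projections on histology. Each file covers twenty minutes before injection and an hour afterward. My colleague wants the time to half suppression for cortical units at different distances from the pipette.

Can I take these units as cortical? With an intact thalamus I would hesitate, because this trajectory can pick up thalamocortical axons. Their rates can fall by around four fifths under cortical muscimol, making them easy to mistake for local cells. I would need to find the long, spatially extended second peak, look for spikes persisting amid almost silent neurons, and shut down the thalamus to confirm. Labs have had mixed results with that, so I would also verify the drop on our rig.

But these mice lost the relevant nuclei two months ago, and the projections are gone. There are no thalamic fibers left here to fire. I can use the standard analysis.

First, I'll curate as usual, checking refractory periods, isolation and drift. I won't penalize units for going quiet after injection, since that is the effect I'm measuring.

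Second, I'll calculate each unit's mean baseline rate and make sure it was steady. I'll set a minimum baseline spike count before looking at the drug period, because nearly inactive cells give noisy ratios.

Third, I'll count spikes in one-minute bins and divide each bin's rate by that unit's baseline.

Fourth, I'll define half suppression as the start of the first run of three bins below 0.5. Units that never get there will be reported as not reaching it within the hour.

Fifth, I'll estimate each unit's position from its largest channel, group units by distance from the pipette, and summarize within each mouse before combining animals.

Finally, I'll process the saline sessions identically, to see whether injection or elapsed time lowers firing by itself.

If some units keep firing, I'll read them as incompletely suppressed cortical cells and leave them in. My report will state that the timing describes cortex deprived of thalamic input, which may behave differently from normal cortex.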